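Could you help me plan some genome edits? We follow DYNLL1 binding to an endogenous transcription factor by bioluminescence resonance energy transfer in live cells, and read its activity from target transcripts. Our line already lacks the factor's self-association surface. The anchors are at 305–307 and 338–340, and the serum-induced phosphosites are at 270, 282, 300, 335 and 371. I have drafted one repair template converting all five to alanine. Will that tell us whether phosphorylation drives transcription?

DYNLL1 binding, however it is measured, depends on a strand of about eight residues that extends mainly upstream of the anchor. Your edits at 300 and 335 could each loosen a motif regardless of phosphate. Together they could cripple activity in your line while leaving a clear energy transfer signal.

Protect 300–309 and 333–342, counting the borderline site at 300 as inside. Your main template should change only 270, 282 and 371. Make three more lines carrying 300 alone, 335 alone and the pair, plus a control with both anchors disabled. Do not assume that conservative replacements or edits to neighbouring kinase-recognition residues are safe within those windows.

Compare every line with your current parent for transcription and for binding before and after serum, watching for partial losses. If serum activates the kinase but leaves parental binding unchanged, a mutant's weaker binding probably reflects a damaged contact. Check that with unphosphorylated wild-type and mutant fragments. Normal transcription in the main line clears only the three sites you removed.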